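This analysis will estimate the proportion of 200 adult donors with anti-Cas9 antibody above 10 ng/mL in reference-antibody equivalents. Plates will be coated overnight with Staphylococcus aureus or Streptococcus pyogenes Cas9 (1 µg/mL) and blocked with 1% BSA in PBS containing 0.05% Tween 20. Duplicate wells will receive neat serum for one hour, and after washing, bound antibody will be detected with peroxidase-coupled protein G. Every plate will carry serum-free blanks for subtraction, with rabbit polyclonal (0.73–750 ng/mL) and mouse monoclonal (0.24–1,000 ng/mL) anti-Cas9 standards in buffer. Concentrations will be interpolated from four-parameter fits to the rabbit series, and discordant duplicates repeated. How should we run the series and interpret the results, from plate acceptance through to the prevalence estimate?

I picture an anti-Cas9 molecule arriving in the well. At 10 ng/mL in neat serum, it is surrounded by roughly 10 mg/mL of other IgG, a millionfold excess. During the hour, some of that IgG sticks to plastic, BSA or Cas9, and protein G detects whatever survives washing. Retention of about one part per million could rival the threshold signal. Serum-free blanks subtract none of this.

Meanwhile, viscosity and competing serum proteins can hinder my molecule's binding, while the rabbit standard binds unimpeded in buffer. Even twofold suppression would misclassify donors near the threshold, and that is quite plausible in neat serum. I expect a raised floor and a compressed response, with duplicates faithfully repeating both errors.

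Dilution helps, but even 1:20 needs checking, and it turns 10 ng/mL into 0.5 ng/mL, below the lowest rabbit standard.

I would therefore hold the donor series and first spike rabbit antibody into several Cas9-antibody-depleted sera, from neat to 1:100, choosing the least dilution giving roughly 80–120% recovery and parallel curves. Then I would run standards and blanks in that matrix, accepting plates when standards and low and high controls read within about 20% and negatives stay below the cutoff. The mouse series serves only as a performance check. Positives should exceed their uncoated wells and be inhibited by soluble Cas9. For each orthologue, report the confirmed, dilution-corrected fraction of 200 above 10 ng/mL only if that level proves quantifiable. More likely, you will need a higher validated threshold, and the neat-serum percentage would not be a valid prevalence.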